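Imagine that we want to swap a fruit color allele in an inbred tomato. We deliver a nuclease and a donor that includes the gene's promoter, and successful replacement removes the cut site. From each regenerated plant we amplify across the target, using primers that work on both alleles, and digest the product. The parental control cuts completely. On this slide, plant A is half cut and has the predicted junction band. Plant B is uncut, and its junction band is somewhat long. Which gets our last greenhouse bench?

These bands come from whatever repair took place in the sampled leaf. A donor carrying the target's promoter can recombine with itself or another copy and land elsewhere, producing a real junction at the wrong address. Meanwhile, late cutting can destroy the site in only some cells. Put those together and you get plant A, which looks heterozygous but may have no replacement to pass on.

Plant B has lost the site on both chromosomes in essentially all the sampled cells. That probably took strong, early cutting, which is also what favors heritable replacement. Its long junction does not disqualify it, because a donor can enter the target by recombination at one end and end joining at the other.

So give B the bench. Take fully resistant plants with any junction first, and half-cut plants if room remains. This is a bet on slender evidence, since end joining alone could explain the resistance. Settle it by selfing, genotyping about twelve offspring for replacement homozygotes, and checking both ends.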